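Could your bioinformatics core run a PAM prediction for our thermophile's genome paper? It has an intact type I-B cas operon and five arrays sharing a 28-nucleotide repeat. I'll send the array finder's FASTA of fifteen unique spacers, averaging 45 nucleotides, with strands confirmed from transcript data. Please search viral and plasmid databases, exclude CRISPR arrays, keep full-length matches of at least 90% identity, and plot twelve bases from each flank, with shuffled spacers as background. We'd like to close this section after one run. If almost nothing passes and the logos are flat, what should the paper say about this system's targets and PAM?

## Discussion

Would an empty result be surprising? Not very. Fifteen spacers is a small set, and thermophile viruses are poorly sampled. Strand errors could blur a logo, but your transcript data settle that. Excluding arrays removes the obvious false hits.

Do the inputs look right for type I-B? Here I hesitate. Its spacers usually run about 34 to 40 nucleotides, so an average of 45 is long. Its repeats are often about 30 nucleotides, but some are 36 or 37. Your repeat and spacer add up to 73. So would a repeat of 37 and a spacer of 36.

Could the finder have misplaced the boundary? Yes. Five arrays with fifteen unique spacers give it few repeats per array to compare. A few variable positions near one repeat end could make it stop early. Each reported spacer would then carry roughly nine bases of repeat.

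What would that do to the search? A perfect match over 36 of 45 bases is only 80% identity, before chance matches in the remainder. Most real targets would fail your full length filter. Any survivors would have one flank displaced. If that is the PAM side, the motif would fall inside the supposed match and miss the logo. Shuffled spacers wouldn't reveal either problem.

I think misplaced boundaries are more likely than not, though lengths alone can't prove it. Before the single run, align the fifteen spacers at each end and look for shared bases. If they appear, return them to the repeat and search with the trimmed spacers. Please send the full arrays so we can do that.

What should the paper say? A blank from the unchecked FASTA supports no statement about targets or PAM. If it stays blank with verified boundaries, say that too few protospacers were found in current databases to infer a PAM. The targets and PAM would be undetermined, with no implication that the system is inactive or lacks a PAM.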